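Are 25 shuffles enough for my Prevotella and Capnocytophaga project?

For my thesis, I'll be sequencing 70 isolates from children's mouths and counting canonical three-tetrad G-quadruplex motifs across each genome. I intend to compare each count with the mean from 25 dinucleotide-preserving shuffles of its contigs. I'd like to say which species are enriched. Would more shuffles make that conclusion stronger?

Twenty-five is workable unless the expected count is close to zero. Spend the extra computing time on a second null: cut each contig into non-overlapping 1-kb pieces, apply your existing shuffle to each, and rejoin them in order. Start with 25 of these genomes too.

Across oral bacteria, only about a fifth of genomes that look enriched by your method stay enriched under local composition. Certain species in your two genera do stay enriched, but you need the comparison to learn whether yours are among them. More whole-contig shuffles won't tell you.

Scan everything identically, run one-sided Poisson tests against each mean, and apply Benjamini–Hochberg across isolates. Wherever there is an excess, also count the motifs whose sequence occurs more than once in that genome.

Don't dismiss isolates that drop out as having chance motifs. Their windows include the motifs' own guanines, and the contributions of diffuse background, repeats and clusters are unresolved. Put both expectations and verdicts in your thesis, and reserve an unqualified "enriched" for isolates that pass twice.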